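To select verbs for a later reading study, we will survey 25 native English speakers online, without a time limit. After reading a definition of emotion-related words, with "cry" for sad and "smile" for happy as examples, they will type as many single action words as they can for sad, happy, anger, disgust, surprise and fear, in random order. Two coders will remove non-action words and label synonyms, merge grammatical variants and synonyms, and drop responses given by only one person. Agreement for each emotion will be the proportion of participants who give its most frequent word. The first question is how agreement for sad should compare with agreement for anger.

The two emotions are not measured under identical conditions, because the instructions supply "cry" for sad and nothing for anger. Random order does not cancel this, since everyone sees the example first. For it to create the ranking, however, "cry" would have to be a word that many people would otherwise omit. Crying is the stereotypical action of sadness in English, and participants can list as many words as they like without time pressure. Nearly all would probably give it unprompted, leaving little room for inflation. A few might even leave it out because it was already used. The example could shift the count by a few people, but it is unlikely to manufacture the association.

Merging synonyms also affects the emotions unequally. Anger spreads over yelling, shouting, screaming, hitting, punching and fighting, so pooling the vocal words could raise its score considerably. Sadness gains little from adding "sob" and "weep", because those respondents will usually have written "cry" too. This should narrow the gap, but erasing it would require almost everyone to name the same kind of angry action. That is less likely when both vocal and physical responses compete. Each participant should count only once per merged word, and dropping single-person responses will not affect the leading word.

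Agreement should therefore be higher for sad than for anger. As rough estimates, "cry" should come from 85 to 100% of participants, while the leading anger word, probably "yell" or "scream" with its synonyms, should come from 50 to 80%. "Cry" is a sound choice for the reading study. If the exact size of the gap matters, an example from an emotion outside the six would remove the small asymmetry in the instructions.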